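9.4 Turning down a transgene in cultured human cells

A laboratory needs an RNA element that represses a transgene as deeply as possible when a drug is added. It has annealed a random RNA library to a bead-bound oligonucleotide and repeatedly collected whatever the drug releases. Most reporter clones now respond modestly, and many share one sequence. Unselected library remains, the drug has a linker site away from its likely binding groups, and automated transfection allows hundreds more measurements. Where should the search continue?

The search should widen to a selection that requires no hybridisation. The bead procedure, Capture-SELEX, enriches switches efficiently, but it loses aptamers whose docking sequence pairs within their own fold. The strongest regulator may be among them, and additional rounds only repeat the loss.

Run a separate column selection from the unselected library for about ten rounds. Preclear on blank resin, bind to drug-coupled resin, wash with twelve column volumes and elute with roughly 500 µM drug. Wash more once enrichment appears, and save every round.

Place rounds six, eight and ten in the reporter's 5′ UTR and keep clones that express without drug. Normalise each to a constitutive fluorophore, then divide untreated by treated expression. Because columns reward binding alone, most clones will do nothing. Keep screening the late pools regardless. A hit of frequency f takes about 3/f clones to find with 95% probability, so one in 200 requires 600. Confirm outliers in fresh transfections.

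Support for this strategy is slim and comes from yeast, so compare the best confirmed clone from each selection in your own cells.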